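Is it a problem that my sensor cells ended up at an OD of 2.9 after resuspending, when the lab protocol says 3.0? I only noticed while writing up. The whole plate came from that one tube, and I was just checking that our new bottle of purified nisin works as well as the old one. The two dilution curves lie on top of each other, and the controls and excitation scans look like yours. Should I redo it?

No, there's no need to redo it. An OD of 2.9 is only about 3% below the target, which is within the normal error of diluting and measuring a suspension that dense. Every well also came from the same tube, so both bottles of nisin were tested against the same number of cells.

With overlapping dilution curves and normal controls and scans, you've answered your question: the new bottle works as well as the old one in this assay. Record the OD as 2.9, note both lot numbers, and go ahead and use it.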